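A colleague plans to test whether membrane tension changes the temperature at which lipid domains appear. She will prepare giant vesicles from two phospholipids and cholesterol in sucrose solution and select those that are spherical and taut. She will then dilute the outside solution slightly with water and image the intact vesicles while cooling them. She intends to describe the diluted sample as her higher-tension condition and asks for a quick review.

That description would need testing in neutrophil-like cells, which can roughly double in volume with no detectable lasting rise in tether force, the usual tension readout. Labs differ on that result, so anyone using such cells should check volume and force against an isotonic sham.

Her vesicles, however, are bare bilayers that are already taut. They have no folds to open and no cortex to detach from, so incoming water must stretch the membrane. Her reading is sound, and she should run the dilution as planned.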